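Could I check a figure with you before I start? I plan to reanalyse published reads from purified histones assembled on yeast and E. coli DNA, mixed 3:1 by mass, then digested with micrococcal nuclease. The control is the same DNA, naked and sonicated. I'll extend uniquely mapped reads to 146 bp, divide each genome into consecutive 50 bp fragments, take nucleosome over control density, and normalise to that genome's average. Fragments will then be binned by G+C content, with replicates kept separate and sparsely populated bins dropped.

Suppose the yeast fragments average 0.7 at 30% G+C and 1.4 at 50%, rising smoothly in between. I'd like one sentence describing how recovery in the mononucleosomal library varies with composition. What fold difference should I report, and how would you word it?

I'll start with the arithmetic: 1.4 divided by 0.7 is 2. Both values share the yeast average as their denominator, so that normalisation cancels, as does the 3:1 mixing ratio.

Could the 50 bp fragments be shaping the result? Reads extended to 146 bp spread their signal over about three fragments, so each value partly reflects flanking sequence. A different window would change the spread of G+C values and could shift the ratio somewhat, which is a reason to state the window size. But to manufacture a smooth twofold rise, arbitrary boundaries would have to line up systematically with both composition and coverage. I see no way for that to happen across so many fragments, especially with the control divided identically.

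I also consider micrococcal nuclease's preference for A+T-rich DNA, which a sonicated control doesn't reproduce. That could contribute appreciably to the trend, and it would matter if the sentence claimed histone affinity or true occupancy. Recovery in the library, though, already includes the effects of digestion and size selection, so the claim matches the measurement.

I would report twofold, worded like this: "For yeast DNA, recovery in the micrococcal nuclease-derived mononucleosomal library, relative to sonicated naked DNA, rose smoothly with the G+C content of 50 bp fragments, increasing about twofold from 0.7 times the genome average at 30% G+C to 1.4 times at 50%."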